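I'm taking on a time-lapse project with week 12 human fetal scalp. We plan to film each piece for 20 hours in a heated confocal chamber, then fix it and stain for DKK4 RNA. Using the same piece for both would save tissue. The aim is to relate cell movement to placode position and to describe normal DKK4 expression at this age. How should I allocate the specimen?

Filming means culturing, and that undermines the second aim. Week 12 scalp stains weakly for DKK4 after 20 hours without added WNT, likely because of the culture itself. Uncultured human fetal placodes are essentially blank, unlike those of mice. I could easily mistake an explant signal for the normal pattern.

So one piece gets fixed immediately. The blank is firm for week 14 torso but less certain for scalp this young, which makes my own uncultured sample essential. I'll co-stain it for DKK4 and EDAR by RNAscope and run a negative control probe. RT-PCR won't settle the matter, as unstained skin also gives a band.

Two further pieces will sit on filters at 37°C for about 20 hours in DMEM plus 5% fetal bovine serum. One receives vehicle, and the other receives 250 ng/mL WNT3A with 500 ng/mL RSPO2 to test the probe. If that one stains and native placodes don't, I'll write "below in situ detection."

I'll film the rest, align the movies to EDAR, and describe normal expression solely from the piece fixed at the start.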